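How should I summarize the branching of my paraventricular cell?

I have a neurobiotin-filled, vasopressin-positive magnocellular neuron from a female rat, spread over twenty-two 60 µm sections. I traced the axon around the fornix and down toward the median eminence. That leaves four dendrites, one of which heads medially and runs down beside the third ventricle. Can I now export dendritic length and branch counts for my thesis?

Follow all four to their ends first, especially the medial one. These neurons can have several axon-like processes, which your export would count as dendrite. Look for long travel at constant diameter, extensive branching into thin beaded strands, or vesicular glutamate transporter 2 labeling. Beads alone are insufficient. If a fiber vanishes at a myelinated tract, look farther along and in its targets, drawing any continuation as inferred. Then give separate counts for independent origins, collaterals and unresolved beaded twigs. Few cells have been reconstructed, so let your tracing decide.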